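**Sizing a knockdown experiment**

A neuroscientist who sees nearly normal RNA staining and behaviour after a conditional receptor deletion naturally assumes that the brain region was spared. Yet many of its neurons may lack receptor currents. Stained cells probably conceal their negative neighbours, and the working cells may suffice for the task.

A microbiologist can be similarly reassured when a Campylobacter mutant clumps and settles like its parent in saline, despite impaired flagella. A trace of detergent can expose the defect, possibly by weakening adhesion. Both tests remain near their maximum after substantial loss.

*Worked case*

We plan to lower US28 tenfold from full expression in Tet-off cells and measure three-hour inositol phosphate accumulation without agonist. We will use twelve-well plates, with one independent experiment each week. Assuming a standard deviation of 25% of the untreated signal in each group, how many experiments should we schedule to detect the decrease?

Replication depends on the change in output, and an output with capacity to spare changes less than its source. The remaining receptor corresponds to the working neurons or flagella, and inositol phosphate to behaviour or settling. Budgeting for a 90% decrease would leave the experiment underpowered, and a real effect could be missed.

Expect about half the signal to survive. Constitutive US28 activity behaves as if receptor were in large excess, probably through downstream saturation, and stays strong even when the band disappears. Required replication scales roughly with the inverse square of the effect, so a 50% decrease needs about three times as much. Provisionally schedule six experiments. First titrate doxycycline, measure protein alongside signal, subtract receptor-negative background, and revise that number from your own curve.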